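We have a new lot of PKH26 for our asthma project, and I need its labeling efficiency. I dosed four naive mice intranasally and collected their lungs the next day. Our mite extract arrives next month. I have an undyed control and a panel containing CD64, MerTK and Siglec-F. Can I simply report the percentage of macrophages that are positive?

Yes, you can. Extra specificity harvests matter when labeled mice undergo allergen challenges, during which dendritic cells can temporarily gain dye and be mistaken for resident macrophages. Your lungs were collected without any allergen exposure, so that problem cannot affect this measurement.

Gate live, single macrophages using CD64 and MerTK, and split alveolar from interstitial cells with Siglec-F. Set each threshold on the undyed control, then divide positive cells by all cells in that compartment for each mouse. Report any interstitial labeling as part of the efficiency, since intranasal dosing can produce it.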